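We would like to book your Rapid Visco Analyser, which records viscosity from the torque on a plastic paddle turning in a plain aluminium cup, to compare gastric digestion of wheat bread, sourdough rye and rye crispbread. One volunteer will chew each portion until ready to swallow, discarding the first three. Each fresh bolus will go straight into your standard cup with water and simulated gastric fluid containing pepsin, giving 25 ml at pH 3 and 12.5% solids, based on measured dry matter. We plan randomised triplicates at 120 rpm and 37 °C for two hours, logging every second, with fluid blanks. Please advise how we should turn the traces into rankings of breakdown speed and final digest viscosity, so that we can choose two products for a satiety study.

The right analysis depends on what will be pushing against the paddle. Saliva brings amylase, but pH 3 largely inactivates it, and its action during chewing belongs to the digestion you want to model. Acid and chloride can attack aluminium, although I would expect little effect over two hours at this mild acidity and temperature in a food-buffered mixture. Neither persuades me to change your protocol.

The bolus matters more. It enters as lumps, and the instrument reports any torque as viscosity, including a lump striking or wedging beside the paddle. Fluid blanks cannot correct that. Will the paddle actually break those lumps? It can only do so if something resists their motion. A chewed bolus is sticky and cohesive, the liquid around it is thin, and the cup wall is smooth. I therefore expect much of it to be swept round intact, with its interior sheltered from acid and pepsin. A quiet trace could then mean either complete breakdown or hardly any, and no treatment of the numbers would separate the two.

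I would give the bolus a fixed obstacle before attempting any ranking. We will retain the standard paddle and attach three narrow plastic strips vertically inside the cup, 120° apart, so that the blades pass about a millimetre from them. Before your triplicates, we will check that the strips hold in warm acid without touching the paddle, and stop a trial run of each food to confirm that no lump is being carried round.

Export the raw readings and read spikes and baseline separately. Spikes will probably mark pieces caught against the strips, so rank breakdown approximately by when they stop. Rank final apparent viscosity by the baseline over the last ten minutes, as a relative value for this modified cup. For the satiety work, choose the pair whose differences most clearly exceed the spread of their replicates.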